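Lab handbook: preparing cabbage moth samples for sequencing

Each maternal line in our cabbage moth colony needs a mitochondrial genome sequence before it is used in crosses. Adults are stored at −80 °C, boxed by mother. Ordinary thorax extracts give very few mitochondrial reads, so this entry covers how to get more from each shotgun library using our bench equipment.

Every spin takes 10 minutes at 4 °C.

1. **Dounce three sibling thoraces** in 1 mL of cold buffer (0.32 M sucrose, 1 mM EDTA, 10 mM Tris-HCl, pH 7.8). Save a little as your baseline.
2. **Spin at 1,000 × g and keep the liquid.** This removes cuticle but leaves plenty of nuclear DNA suspended.
3. **Spin at 6,000 × g and keep the liquid again.** This removes nuclear material. Although textbooks would call this pellet mitochondrial, it is no better than unfractionated thorax and may be worse.
4. **Spin at 13,000 × g and extract the pellet.** This is the enriched fraction.
5. **Check the last two pellets against the baseline by qPCR**, using mitochondrial and single-copy nuclear targets. Each extra cycle in Ct(nuclear) − Ct(mitochondrial) represents a doubled ratio. Confirm by pilot sequencing, as qPCR can be optimistic.

These forces come from a single species. On your first batch, try 2,000, 4,000, 6,000 and 8,000 × g at step 3, and keep whichever gives the best final ratio with sufficient DNA.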